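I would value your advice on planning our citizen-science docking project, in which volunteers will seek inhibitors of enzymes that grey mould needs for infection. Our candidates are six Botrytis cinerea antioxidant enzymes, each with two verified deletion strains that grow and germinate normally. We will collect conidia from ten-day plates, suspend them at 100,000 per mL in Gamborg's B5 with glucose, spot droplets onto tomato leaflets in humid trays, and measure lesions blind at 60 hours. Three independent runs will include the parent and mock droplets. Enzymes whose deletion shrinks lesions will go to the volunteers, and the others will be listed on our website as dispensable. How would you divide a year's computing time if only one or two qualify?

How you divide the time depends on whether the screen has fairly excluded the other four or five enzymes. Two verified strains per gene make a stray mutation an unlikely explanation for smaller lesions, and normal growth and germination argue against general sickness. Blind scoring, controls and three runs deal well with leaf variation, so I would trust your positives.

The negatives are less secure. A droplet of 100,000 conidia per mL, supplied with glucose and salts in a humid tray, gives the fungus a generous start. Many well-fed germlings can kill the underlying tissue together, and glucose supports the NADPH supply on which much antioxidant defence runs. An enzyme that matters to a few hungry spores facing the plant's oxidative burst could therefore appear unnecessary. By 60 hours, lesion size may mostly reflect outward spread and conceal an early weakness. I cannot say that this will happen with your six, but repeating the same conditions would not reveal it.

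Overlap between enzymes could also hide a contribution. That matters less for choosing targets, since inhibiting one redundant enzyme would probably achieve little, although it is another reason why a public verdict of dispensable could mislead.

Even with a leaner droplet, every verdict would rest on one detached tissue, so I would ask whether another plant might give a different shortlist. Experiments with Botrytis have shown that it can, in a way nobody could calculate beforehand. Detached tomato tends to conceal defects in antioxidant mutants that show up on attached leaves of other species, and no single host reliably exposes them all. This rests on limited evidence, and the cause is unsettled.

I would therefore postpone dividing the computing and add potted bean, Nicotiana benthamiana and Arabidopsis to your three runs, inoculating the parent and every deletion side by side. Count failed infections as well as measuring lesions, so that a weak start is not overlooked. An enzyme qualifies if both its strains consistently fall behind their parent on at least one host. Give the qualifiers equal shares of the year, even if there are still only one or two, and report the remainder host by host without calling them dispensable.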